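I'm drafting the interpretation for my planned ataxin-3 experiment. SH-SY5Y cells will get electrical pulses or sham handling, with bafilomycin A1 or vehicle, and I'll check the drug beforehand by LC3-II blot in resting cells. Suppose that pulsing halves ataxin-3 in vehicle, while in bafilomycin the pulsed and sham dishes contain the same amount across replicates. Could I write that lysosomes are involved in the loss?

The detail that counts is that bafilomycin would have abolished the loss. That decides how much I need from the drug pilot.

I know that pulsing bafilomycin-treated SH-SY5Y cells can take LC3-II down to around vehicle level, and that resting cells would never reveal it. That matters when a protein keeps disappearing despite the drug. I would then be tempted to dismiss autophagy without knowing that I had blocked it, and I would need to show that the LC3-II rise held up under stimulation.

My supposed result is the opposite one. Ataxin-3 falls with vehicle and stays put with bafilomycin. A weakened block or a loss of drug would tend to let degradation continue, so neither would manufacture that protection. If instead the block stays intact while fewer autophagosomes form, the loss is still sensitive to a lysosomal inhibitor.

I can keep the ordinary pilot and the ordinary reading. With that result, I'll write that bafilomycin prevents the stimulation-induced loss of ataxin-3, supporting lysosomal involvement.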